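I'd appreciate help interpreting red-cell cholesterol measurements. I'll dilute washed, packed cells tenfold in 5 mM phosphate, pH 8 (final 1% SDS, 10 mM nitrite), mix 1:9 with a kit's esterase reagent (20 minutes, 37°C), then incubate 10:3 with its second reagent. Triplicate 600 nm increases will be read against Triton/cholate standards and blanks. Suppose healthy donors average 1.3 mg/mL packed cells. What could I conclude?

Haemoglobin is the main potential interference, because it absorbs at 600 nm and could change colour between readings. Here, SDS and nitrite convert it beforehand to a stable, denatured, oxidised form, so the volume-corrected first reading subtracts its contribution. SDS also largely disables the catalase that would compete for peroxide.

The additives could themselves impair the kit, and Triton/cholate standards would not reveal that. However, SDS falls to 0.1% in the first reagent and about 0.08% finally, and the surfactants usual in such kits take it into mixed micelles, making it much less denaturing. Nitrite ends below 0.8 mM and is a poor competitor for peroxidase near neutral pH. Modest slowing would not change an endpoint reading. A substantial error would require an unfinished reaction or appreciable dye loss, neither of which is likely, and spike recovery would confirm this.

The reasonable conclusion is that these donors' red cells contain about 1.3 mg total cholesterol per mL of packed cells, with the tenfold dilution accounted for. That is about 3.4 mmol/L, or roughly 0.12 pg per 90 fL cell, consistent with normal red cells, whose cholesterol is almost entirely unesterified and in the membrane.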